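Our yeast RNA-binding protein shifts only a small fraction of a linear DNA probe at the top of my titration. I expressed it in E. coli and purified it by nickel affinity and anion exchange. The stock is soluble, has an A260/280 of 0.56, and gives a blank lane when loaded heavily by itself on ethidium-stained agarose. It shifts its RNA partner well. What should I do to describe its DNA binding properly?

Extend the titration with the stock you have, since covering the transition from free to bound probe will tell you the most. Weak shifts deserve suspicion when a recombinant protein still carries bacterial RNA, which can compete with the DNA. Your ratio of 0.56 is that of essentially pure protein, and the empty ethidium lane agrees. You can therefore skip nuclease digestion and treat the weak binding as a property of the protein under these conditions.

Keep the probe amount, salt and incubation time identical across tubes. Double the protein at each step until the probe is exhausted or you approach the solubility limit, balancing the storage buffer throughout. Include the customary DNA-only and protein-only lanes, and be cautious about material stuck in the wells, which may be aggregated.

Measure the unbound band in replicate series and calculate the fraction bound as 1 − (free DNA with protein ÷ free DNA without protein). Report the concentration giving half-maximal depletion, or say that it exceeds your tested range. Claims about sequence preference or binding inside yeast would require separate experiments.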